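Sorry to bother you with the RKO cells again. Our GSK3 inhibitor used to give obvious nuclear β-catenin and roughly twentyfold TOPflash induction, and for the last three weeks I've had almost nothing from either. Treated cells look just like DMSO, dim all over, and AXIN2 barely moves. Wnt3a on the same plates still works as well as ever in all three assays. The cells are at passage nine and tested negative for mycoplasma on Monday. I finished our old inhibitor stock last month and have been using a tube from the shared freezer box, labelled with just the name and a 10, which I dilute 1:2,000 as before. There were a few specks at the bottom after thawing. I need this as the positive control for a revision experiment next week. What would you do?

I'd replace that tube today. Wnt3a still working in all three assays shows that your cells and readouts are fine, and the failure coincides with the stock change. Order fresh powder of the inhibitor you used before, and meanwhile borrow a recently validated aliquot.

My best bet is that you're underdosing. The specks suggest precipitation, perhaps from water getting into the DMSO, and the 10 might not mean 10 mM. At 1:2,000, a 10 mM stock gives 5 µM, whereas 10 µM gives only 5 nM. Degradation or mislabelling is also possible. Warming to 37°C and vortexing may dissolve the specks, but I wouldn't trust that tube for a revision.

Make the new stock at your old concentration in anhydrous DMSO, checking the molecular weight for the salt form supplied. Confirm that it's clear, freeze single-use aliquots, and dilute into warm medium with prompt mixing.

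This week, test half, one and two times your usual dose alongside DMSO, Wnt3a and the suspect tube. AXIN2 or staining at 4 to 6 hours gives a quick answer, with TOPflash the next day. If only the shared tube fails, that settles it, and its owner should know.

Should delivery slip, Wnt3a is already a validated positive control. If the reviewers need GSK3 inhibition specifically, use 20 to 30 mM LiCl overnight with a matched NaCl control.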